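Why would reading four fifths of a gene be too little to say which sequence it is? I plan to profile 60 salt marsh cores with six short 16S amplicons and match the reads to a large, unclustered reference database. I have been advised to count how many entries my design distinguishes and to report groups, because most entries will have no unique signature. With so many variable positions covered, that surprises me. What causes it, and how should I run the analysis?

Two entries that are identical over the bases you read cannot be told apart, however deeply you sequence. The likely reason this affects so many is that unclustered databases are crowded with near-identical entries that differ only elsewhere in the gene. Primer mismatches, short reads and near-duplicates made by expanding ambiguous bases may contribute too.

The effect itself is established. Six regions greatly shrink the groups of indistinguishable sequences, yet single out only about 40% of entries, even with error-free reads. That rate belongs to one six-pair panel and the May 2013 Greengenes release, so get the number for your own design. The count works whatever the cause, and it needs only computation.

1. Expand database entries containing up to three ambiguous bases, discard those with more, and keep the distinct sequences.
2. Run in silico PCR with your primers, allowing at most two mismatches per primer.
3. Extract only the bases your reads will cover. An unread stretch in the middle of an amplicon distinguishes nothing.
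4. Group entries that are identical across all regions, and count those left alone. Add one region at a time to see what each buys, since each costs a PCR and a share of your reads.

When the marsh data arrive, assign reads to regions by primer, match them to the references, and fit abundances across all regions together. Give each group its abundance and its ambiguity, which is the effective number of candidate sequences. Calculate this as exp(−Σ p ln p), where p is each candidate's share of the group. Equally weighted candidates give an ambiguity equal to their number.

Run the count before ordering primers, write the resulting unique fraction into your project plan, and make each row of the marsh table a group with its ambiguity beside it.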